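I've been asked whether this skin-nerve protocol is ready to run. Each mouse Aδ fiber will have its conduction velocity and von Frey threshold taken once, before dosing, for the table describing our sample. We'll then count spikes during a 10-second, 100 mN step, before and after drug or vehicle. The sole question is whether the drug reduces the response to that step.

Filaments and spike counts appear together, so I have a coarse scale beside a fine one. That pairing can mislead when both are used to look for a change, because a shift may fit between the coarse scale's values while showing clearly on the other. A drug could raise threshold within one filament interval and seem to affect only firing above threshold.

For that to happen, though, someone must compare treated and untreated filament readings and interpret their agreement. Ours are all taken before dosing. There is no treated threshold to round off, and the conclusion rests entirely on spikes at a controlled force. Fewer spikes would answer our question whether they came from higher threshold or lower gain.

I'll run it as written, list the filament values as baseline descriptions, and compare the change in spike count between drug and vehicle.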